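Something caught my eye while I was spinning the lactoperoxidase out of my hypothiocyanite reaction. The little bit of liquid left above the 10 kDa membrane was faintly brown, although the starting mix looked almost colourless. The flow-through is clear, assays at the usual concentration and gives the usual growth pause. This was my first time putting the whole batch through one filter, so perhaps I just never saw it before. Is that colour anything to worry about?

No, that's almost certainly just concentrated lactoperoxidase. It's a haem enzyme of about 78 kDa, so it stays above the membrane, and a whole batch's worth in that little liquid is enough to look brown. Your flow-through is clear, assays normally and gives the usual pause, so carry on using it as before.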